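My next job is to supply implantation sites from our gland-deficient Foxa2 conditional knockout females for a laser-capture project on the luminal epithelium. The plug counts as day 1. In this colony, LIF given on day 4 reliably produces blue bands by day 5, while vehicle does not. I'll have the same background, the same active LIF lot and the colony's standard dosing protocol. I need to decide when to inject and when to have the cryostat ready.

Blue bands arise because blood vessels become leaky where a blastocyst attaches, letting circulating dye collect at that spot. Attachment needs a receptive uterus and a LIF signal, which normally comes from the glands on day 4. In a mouse short of glands, an injection can supply that signal, provided the uterus is ready for it.

That proviso is where a routine schedule can go wrong. Uterine Sav1 knockouts approach receptivity about a day late, so they fail to respond on day 4 yet attach after LIF on day 5. With an untested mutant, I would compare both days against vehicle before believing a negative result.

Our line has already answered the question. Day 4 LIF gives sites by day 5 and vehicle does not, and I am changing neither the background nor the reagent. Whatever makes another mutant late, these females respond at the usual time. When day 4 works, it is the day to keep, and an additional injection group would use mice without changing my choice.

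Here is what I'll do.

1. I will pair the females with fertile males, check each morning, and record the plug as day 1.
2. On day 4, I will inject LIF at the dose, route and hours in our colony protocol, which was worked out for this preparation.
3. On the morning of day 5, I will give 100 µL of 1% Chicago Blue in saline intravenously and allow a few minutes for it to circulate.
4. I will euthanize the females, remove the uteri and record the bands in each horn.
5. I will cut out the banded segments and freeze them promptly in embedding medium for laser capture.

The injections stay on day 4, and I'll reserve the cryostat for the afternoon of day 5.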